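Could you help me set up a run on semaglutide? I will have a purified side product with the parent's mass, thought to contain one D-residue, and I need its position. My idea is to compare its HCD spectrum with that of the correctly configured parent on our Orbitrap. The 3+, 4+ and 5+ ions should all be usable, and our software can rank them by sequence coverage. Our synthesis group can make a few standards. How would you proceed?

Ask first for a standard with one known D-residue near the middle, and let that choose your precursor. The coverage ranking could lose you the answer. In liraglutide, 4+ reveals central D-residues as gains in nearby doubly charged y ions, while 3+ gives a complete set of fragments without revealing them. Nobody knows why the charges differ, and even a close relative like semaglutide needs its own check.

1. Run the standard and the parent at 3+, 4+ and 5+. Scan collision energy at each, because lower charges usually need more. Include separate runs of the parent.

2. Collect 20 repeat spectra per sample and condition. Match b and y ions within 10 ppm, keeping fragment charges separate, and divide each intensity by the sum of all matched fragments.

3. Subtract the parent's values, apply a t-test to each difference, and plot the differences along the sequence.

4. Look for a fragment near the known site that changes significantly in the standard but not between parent runs. Keep the charge and energy with the clearest contrast, even if another setting gives more signal.

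5. Measure the side product and parent at that setting, process them identically, and read the ion series that marked your standard. Keep the fraction clean, because residual parent weakens the marker.

6. For a chain of N residues, y(n) comes from cleavage after residue N − n. A significant gain makes that residue and the preceding one your first candidates. This offset rests on only a few known sites, so have both epimers made and compare them with your side product.

A flat profile would leave the question open, as even liraglutide has positions near its ends that give no clear marker. Commit your side product once a setting distinguishes the central standard from the parent. If none does, use another method.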